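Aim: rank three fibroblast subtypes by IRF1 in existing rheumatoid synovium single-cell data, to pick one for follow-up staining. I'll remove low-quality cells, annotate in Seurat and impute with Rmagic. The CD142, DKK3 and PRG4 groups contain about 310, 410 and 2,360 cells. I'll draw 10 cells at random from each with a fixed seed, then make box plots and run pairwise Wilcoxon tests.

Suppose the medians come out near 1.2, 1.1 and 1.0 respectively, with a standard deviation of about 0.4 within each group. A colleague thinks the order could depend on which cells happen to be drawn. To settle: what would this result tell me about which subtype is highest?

The useful comparison is between the gaps you want to detect and the noise introduced by the draw. With a standard deviation of 0.4, the median of ten cells has a standard error of roughly 0.16, and the difference between two medians has one of roughly 0.22. Your gaps are 0.1 and 0.2, both smaller than that.

Even if those medians were the true values, a fresh draw would put CD142 first only a little over half the time and recover the full order about a third of the time. The Wilcoxon tests would have under roughly 20% power for the largest gap, so they will probably be nonsignificant, which would not show that the groups are alike. The fixed seed only makes one arbitrary draw repeatable.

This noise is avoidable, because Wilcoxon tests do not need equal group sizes. Using all the cells gives rough standard errors of 0.03, 0.025 and 0.01, small enough to resolve gaps of 0.1. Those figures are optimistic, however, because Rmagic shares information between cells and cells from one donor are related. Imputation can make small differences look much more certain than they are, so it is best kept for display.

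Your colleague is right: this result would tell you almost nothing about which subtype is highest, and you should not choose CD142 on that basis. Use every cell that passes quality control, aggregate unimputed IRF1 counts by donor and subtype, normalise them, and compare subtypes within donors. Stain the one that is consistently highest. If none is, treat them as tied and stain all three or choose on biological grounds.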